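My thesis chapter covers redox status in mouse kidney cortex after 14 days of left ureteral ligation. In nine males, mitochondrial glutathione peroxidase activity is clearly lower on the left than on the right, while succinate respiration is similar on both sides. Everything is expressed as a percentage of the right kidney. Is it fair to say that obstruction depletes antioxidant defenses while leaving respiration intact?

Neither claim follows yet, because the kidney you set to 100% may have changed. It takes over filtration and receives circulating signals from the injury. Its succinate respiration can fall substantially, so similar rates could mean that both kidneys are impaired. Its antioxidant enzymes can also rise, making an unchanged left kidney look depleted. In each case, you have measured (left − sham) − (right − sham) without knowing either term.

Set up a fresh cohort with ligated and sham-operated mice side by side. On day 14, prepare all three kidney groups together and assay them at equal protein concentration. Using absolute activities, estimate each side against sham and the paired left-right difference, with confidence intervals. Do this for every endpoint, including respiration on pyruvate plus malate, since one normal readout does not vouch for another.

These contralateral patterns rest on limited evidence, and your shams will show whether they apply. If another cohort is impossible, report only differences between sides, and state that a bilateral respiratory defect remains possible.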